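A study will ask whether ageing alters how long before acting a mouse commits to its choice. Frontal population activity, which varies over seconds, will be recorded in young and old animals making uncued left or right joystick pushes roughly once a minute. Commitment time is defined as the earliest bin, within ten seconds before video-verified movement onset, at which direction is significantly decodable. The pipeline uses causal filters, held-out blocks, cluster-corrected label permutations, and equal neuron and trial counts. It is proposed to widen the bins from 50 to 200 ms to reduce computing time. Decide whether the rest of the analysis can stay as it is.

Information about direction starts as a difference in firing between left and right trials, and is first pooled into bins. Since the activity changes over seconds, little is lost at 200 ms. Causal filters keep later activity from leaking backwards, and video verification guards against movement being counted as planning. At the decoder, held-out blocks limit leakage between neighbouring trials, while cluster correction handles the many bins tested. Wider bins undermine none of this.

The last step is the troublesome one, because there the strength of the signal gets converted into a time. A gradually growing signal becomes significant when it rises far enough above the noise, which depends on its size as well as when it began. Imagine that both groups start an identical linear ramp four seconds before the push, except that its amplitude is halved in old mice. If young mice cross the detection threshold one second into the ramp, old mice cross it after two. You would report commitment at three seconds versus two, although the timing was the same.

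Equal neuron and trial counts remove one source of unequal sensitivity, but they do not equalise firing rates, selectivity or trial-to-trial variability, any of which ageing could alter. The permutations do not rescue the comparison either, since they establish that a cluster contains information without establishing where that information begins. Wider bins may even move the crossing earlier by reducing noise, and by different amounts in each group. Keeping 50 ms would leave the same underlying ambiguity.

Would even a perfectly measured onset mark a decision? Every epoch is chosen because a push ended it. Imagine a mouse whose activity wanders slowly between leftward and rightward states, and which pushes at a random moment in whichever direction then prevails. It plans nothing, yet direction is decodable beforehand, because a slow signal resembles its own recent past. The slower the wandering, the earlier the apparent onset. An age difference in dynamics could therefore pass for a difference in commitment. Shuffling labels would not expose this risk, since the left and right epochs truly differ. What is missing is every occasion when the same state arose and no push followed.

Go to 200 ms, but stop defining commitment by a push-aligned onset. Cut past-only windows at regular intervals through the whole recording, and predict whether a left push, a right push or nothing follows within several horizons up to ten seconds, keeping natural frequencies in the held-out blocks. Claim earlier commitment only if the age difference exceeds that from simulations with each group's own dynamics and push rate but no advance decision.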